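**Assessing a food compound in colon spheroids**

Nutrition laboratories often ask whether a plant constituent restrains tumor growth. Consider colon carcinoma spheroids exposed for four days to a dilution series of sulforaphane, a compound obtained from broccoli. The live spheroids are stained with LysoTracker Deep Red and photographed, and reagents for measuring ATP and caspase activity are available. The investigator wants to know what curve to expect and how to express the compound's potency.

Total fluorescence is the product of area and mean intensity. Deep Red labels the living outer layers of a spheroid, so a treatment that limits growth leaves less tissue to stain. Arrested cells may be a little brighter, but the difference in size outweighs this. The expected curve therefore declines with dose, much as ATP does. Reasoning from lysosomal expansion in stressed cells wrongly suggests a hump, while assuming that the signal holds until cells die can put the decline severalfold too high in dose.

Begin with spheroids that will stay under roughly 450 µm, since larger ones develop apoptotic centers unaided. Measure starting ATP in a spare set, and dose the rest together with a caspase-3/7 probe. At the end of exposure, add 20 nM Deep Red. Monitor uptake, which begins to plateau after about eight hours, and adopt one reading time throughout.

Measure total fluorescence, mean fluorescence, area and the roundness index, perimeter²/(4π × area). A crumbling spheroid can appear to grow, but its index climbs above one. Finish by assaying ATP in the same wells.

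Express the results relative to vehicle. Overlapping arrest and killing give a single descending sigmoid, whereas well-separated effects give a modest drop followed by a larger one. Report an EC50 for each drop, at the response midway between its upper and lower levels. Doses that leave ATP reduced but above its starting value are tentatively cytostatic, and those that take it lower are tentatively cytotoxic. Small, intact, bright spheroids with little caspase activity support the first reading, and dim, caspase-positive ones support the second.

These expectations rest on limited experience with prostate cancer cells. In a colon model, verify that dye and ATP EC50 values agree within about twofold. Longer treatments, compounds acting on lysosomes and other LysoTracker variants may behave differently.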